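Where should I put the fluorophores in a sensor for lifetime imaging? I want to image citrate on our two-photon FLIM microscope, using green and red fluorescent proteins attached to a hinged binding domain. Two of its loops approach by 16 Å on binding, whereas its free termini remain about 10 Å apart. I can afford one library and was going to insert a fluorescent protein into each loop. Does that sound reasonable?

Start with the termini. Lifetime imaging measures the same transfer as ratio imaging, and transfer depends on angle as well as distance. Closely tethered fluorescent proteins can respond without moving apart, probably by reorienting. Two bulky loop insertions may instead impair folding or closure, even where dyes are tolerated.

Build donor–linker–intact domain–linker–acceptor, and cross all your native and circularly permuted donors and acceptors without preselecting. Measure each with and without citrate. Keep pairs whose emission peaks reproducibly move oppositely, in either direction, then vary each linker independently over three, five and seven residues.

Calculate E = 1 − τ(sensor)/τ(donor alone), using the matching donor permutant as the reference, and check that the change reverses. Collect enough photons to resolve a tenth of a nanosecond. Titrate purified sensor with citrate, related acids and mixtures, then recalibrate in the compartment you will image.

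Direct evidence for preferring termini is limited, so let the screen decide. If nothing responds, try exposed loops away from the pocket.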